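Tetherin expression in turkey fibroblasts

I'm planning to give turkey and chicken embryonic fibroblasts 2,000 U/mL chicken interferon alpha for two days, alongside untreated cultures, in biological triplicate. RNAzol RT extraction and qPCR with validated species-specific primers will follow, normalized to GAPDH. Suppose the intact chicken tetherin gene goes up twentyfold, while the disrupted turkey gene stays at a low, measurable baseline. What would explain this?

Your signal begins at the interferon receptor, so the first possible loss is a species mismatch. However, chicken and turkey are close relatives, and chicken type I interferon is active on turkey cells. At 2,000 U/mL, even a severalfold loss of potency should leave ample stimulation, so a completely flat response is unlikely to arise there.

Once transcribed, a disrupted message could be lost through nonsense-mediated decay. That would lower both treated and untreated levels by a similar fraction, explaining low abundance while generally preserving fold induction. Extraction losses and primer efficiency likewise largely cancel within each species, and GAPDH would have to rise roughly twentyfold to conceal a chicken-sized response. Carried-over genomic DNA could create a flat floor, but RNAzol RT removes most of it, and a no-reverse-transcriptase well will confirm that your baseline is RNA.

The likeliest explanation is that turkey tetherin has lost interferon inducibility as well as its coding integrity, probably through decay or loss of its interferon-responsive promoter elements once selection stopped maintaining the gene. The chicken gene retains that regulation, while the turkey locus gives only residual transcription. Measuring Mx in the same cDNA would document stimulation, and I would expect it to rise in both species.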